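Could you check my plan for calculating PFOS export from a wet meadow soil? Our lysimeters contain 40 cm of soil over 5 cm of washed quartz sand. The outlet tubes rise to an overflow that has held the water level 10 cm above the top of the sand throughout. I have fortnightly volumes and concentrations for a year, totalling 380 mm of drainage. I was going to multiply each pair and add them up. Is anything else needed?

Your calculation is appropriate. A sand bed can hide PFOS leaching when it drains, because the compound accumulates at air-water interfaces within it. Your overflow kept the entire bed submerged, so those interfaces are essentially absent, and washed quartz itself sorbs little.

The delay is therefore about one pore volume. Assuming a porosity of 0.4, your bed holds 20 mm of water, which is small beside 380 mm. You need no interfacial correction or redesign.

Go ahead as follows.

1. Review your blanks, analytical recoveries and collection records as usual.
2. Multiply each concentration by the volume collected over the same fortnight, and sum the masses for each lysimeter.
3. Divide by its surface area to obtain annual export per square metre.
4. Divide total mass by total volume to obtain the flow-weighted mean concentration.
5. Report the spread between lysimeters and explain how you handled any results below the quantification limit.

State the water level in your methods, and present the result as export from this soil under that water regime.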